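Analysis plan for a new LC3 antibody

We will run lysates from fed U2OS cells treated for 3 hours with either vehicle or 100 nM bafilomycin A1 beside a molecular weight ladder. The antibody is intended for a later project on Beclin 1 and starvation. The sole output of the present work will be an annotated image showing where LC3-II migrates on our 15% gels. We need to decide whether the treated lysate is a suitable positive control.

The treated lysate will serve as the positive control. Bafilomycin does compromise a fed sample as a reference for Beclin 1 S90 signaling, because this exposure induces that phosphorylation in fed cells, including U2OS cells carrying Flag-Beclin 1. Here, however, we are only locating a band and will infer nothing about upstream signaling or flux rate. All we require is abundant LC3-II, which the lysosomal block provides.

We will identify LC3-II as the band that runs below LC3-I, near 14 to 16 kDa, and strengthens with treatment. We will mark that position and proceed with the two lysates.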